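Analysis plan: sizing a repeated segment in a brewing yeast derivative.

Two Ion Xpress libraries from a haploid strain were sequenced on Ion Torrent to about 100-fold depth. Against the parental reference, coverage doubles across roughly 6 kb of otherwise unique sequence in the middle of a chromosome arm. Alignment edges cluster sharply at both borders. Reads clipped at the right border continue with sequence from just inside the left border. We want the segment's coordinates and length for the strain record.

We will call the coordinates directly from the reads and report them at base resolution.

A doubled region with sharp edges needs more caution when it is the terminal repeat of a linear phage genome. There, a library can lose the outermost DNA, moving the edge cluster and the coverage step inward together, and the ends need run-off Sanger sequencing. Here, reads pass from the end of one copy into the start of the next. This is an internal tandem junction whose bases are observed on both sides, so loss of DNA at a free end cannot shorten the estimate.

The analysis will proceed as follows.

1. We will map each library to the parental reference with an aligner that retains clipped and split reads, and mark PCR duplicates.
2. At every position, we will divide mean depth over the following 100 bp by mean depth over the preceding 100 bp. Ratios near 2 and 0.5 will locate the two borders approximately.
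3. We will collect the reads clipped near those borders and build a consensus across the junction, requiring unique alignments on either side and support from both strands.
4. We will align that consensus to the reference to identify the first and last duplicated bases. If a few junction bases match both borders, we will use the leftmost equivalent placement and record the shared bases. Any inserted bases will be listed separately.
5. We will calculate the unit length as the last coordinate minus the first coordinate plus one.
6. We will estimate copy number by dividing mean depth within the segment by that of its single-copy flanks.

The strain record will give the coordinates, unit length, copy number and number of junction reads. No outward allowance or further sequencing is needed to place these borders.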